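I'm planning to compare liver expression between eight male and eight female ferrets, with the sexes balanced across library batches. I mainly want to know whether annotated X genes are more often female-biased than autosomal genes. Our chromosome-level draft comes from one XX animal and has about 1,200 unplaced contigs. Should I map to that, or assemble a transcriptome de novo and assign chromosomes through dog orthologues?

Best answer: People will warn you about batch effects, but your balanced design keeps those separate from sex. What made me pause was relying on chromosome labels in a draft that lists no Y. Assemblers can tuck pieces of an unlisted chromosome into the listed ones. Megabases of Y can then pass as X or autosome, and genes that females don't possess appear to be turned down in them. That's the reason for checking local female:male DNA depth in male-derived drafts.

For this to happen, though, Y DNA has to enter the assembly, and your XX donor had none to contribute. That holds for the unplaced contigs as well.

So map to the draft and use its chromosome assignments. De novo assembly would add fragmented transcripts and uncertain orthology. Count reads per gene, model sex and batch, and compare the proportions of female-biased genes as planned.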